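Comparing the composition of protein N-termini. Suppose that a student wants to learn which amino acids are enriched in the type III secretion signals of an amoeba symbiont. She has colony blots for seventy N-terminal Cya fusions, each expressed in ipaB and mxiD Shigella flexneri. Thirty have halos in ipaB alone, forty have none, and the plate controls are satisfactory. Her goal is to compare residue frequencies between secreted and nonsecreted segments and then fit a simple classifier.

Most analysts would begin by comparing the thirty with the forty. Those forty, however, have not been shown to lack signals. In a collection rich in true substrates, colonies may miss roughly a third of detectable signals. That estimate rests on limited evidence, and only retesting gives the figure for a new collection. Misplaced positives blur the comparison and may teach a classifier to predict halo formation instead of secretion.

The labels must therefore be settled first. Keep the thirty positives, and grow all forty remaining fusions in liquid in both strains. Do not select among them with prediction software, which misses real signals and would build its own biases into the labels.

Separate exponential cultures into pellet and supernatant, concentrate the latter about 25-fold relative to the former, and immunoblot for Cya. Reprobe every construct for cAMP receptor protein, whose confinement to the pellet rules out lysis, and for IpaD, whose presence in the ipaB supernatant verifies secretion.

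Next, account for expression. Counting every supernatant band would put abundant, nonsecreted fusions into the positive class. Using unsaturated intensities S for supernatant and P for pellet, calculate:

Secreted fraction = (S/c)/(S/c + P)

Here c is the supernatant lane's culture volume divided by the pellet lane's. If c is 25, equally dark bands mean that only about 4% was released. No cutoff has been validated, so run known secreted and nonsecreted fusions in parallel, including some from the symbiont's cytosolic proteins.

Label a fusion positive when ipaB releases a clear share and mxiD does not. Label it negative when it is expressed but unreleased, or yields only a trace despite very high expression. Withhold cases with failed expression, failed controls or mxiD release. Review the negatives' start codons against orthologs, remembering that fusions can also present real signals poorly.

Finally, record each label's assay, compare residue frequencies, and fit the classifier. Its predictions will concern recognition by Shigella, with host delivery still untested.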